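A hasty reader could decide that the parasite Toxoplasma glides without needing a certain kinase, since destroying the enzyme changes nothing. But the fluorescent degradation tag used to destroy it has already impaired gliding, probably through its bulk.

Yeast genetics offers the opposite mistake. Extra copies of a gene can rescue a defect only because the cloned protein carries a foreign tail, by an unknown mechanism. Adding a detection tag can reproduce the rescue. In both cases, an attachment's effect is credited to the native protein.

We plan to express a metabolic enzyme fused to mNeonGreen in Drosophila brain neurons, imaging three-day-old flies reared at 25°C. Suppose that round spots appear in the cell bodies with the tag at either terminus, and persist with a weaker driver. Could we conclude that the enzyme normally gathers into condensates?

Every construct carries the same attachment, so anything it contributes will recur, just as the yeast rescue does. Here the false gain would be spots, and a dispersed enzyme would be reported as condensing.

There is a particular reason for suspicion. Although monomeric in vitro, mNeonGreen alone forms largely immobile foci, probably aggregates, in some C. elegans neuronal cell bodies. They weaken but persist at single copy. The evidence is limited and does not cover flies, but neither relocation nor lower expression excludes the problem.

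Express unfused mNeonGreen in the same neurons, matching driver, level and age. Then rebuild the fusion with monomeric EYFP (A206K), which stays diffuse in worm neurons. Accept the spots only if they survive that swap near native expression, are absent with tag alone, and agree with antibody staining.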